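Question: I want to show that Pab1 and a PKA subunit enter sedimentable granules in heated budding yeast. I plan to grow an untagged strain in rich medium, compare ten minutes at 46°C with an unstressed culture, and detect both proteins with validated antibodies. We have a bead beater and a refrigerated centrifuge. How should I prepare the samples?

Best answer: Many people would worry about tags causing aggregation, but your strain has none.

A subtler issue is that you must process the sample before seeing what it contains, and processing can erase anything delicate. Rice leaves made transparent for microscopy, for instance, can lose fluorescent protein signal, possibly through inadequate fixation. In yeast, proteins in foci formed at 37°C can miss the pellet while Pab1 remains, probably because lysis disrupts their attachment. That is when crosslinking beforehand helps.

Such loss requires a fragile association, however, and your only stress is 46°C. Severe heat makes sturdy granules, in which recruitment is detectable without fixation.

Use ordinary native fractionation. Harvest immediately, lyse with glass beads at 4°C with protease inhibitors, and clear at 2,000 × g for ten minutes. Save a total sample, then spin at 10,000 × g for ten minutes. Blot both fractions, and compare each protein's pellet-to-supernatant ratio with the unstressed value.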